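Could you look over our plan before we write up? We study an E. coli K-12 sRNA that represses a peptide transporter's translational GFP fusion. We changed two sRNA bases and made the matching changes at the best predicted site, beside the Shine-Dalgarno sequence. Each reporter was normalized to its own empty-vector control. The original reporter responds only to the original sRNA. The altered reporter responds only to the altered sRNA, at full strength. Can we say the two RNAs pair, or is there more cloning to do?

One stretch of an sRNA can pair with two places in the same mRNA, so mutating it can break two duplexes while a target change repairs only one. That matters when rescue is missing or partial, or when wild-type sRNA still represses the compensated reporter. You would then search the leader and early coding region for other complements and compensate them singly and together.

Your altered reporter, however, is fully repressed by the altered sRNA and escapes the original. If repression required an unrepaired second site, rescue would have fallen short. If a second site sufficed alone, the original sRNA would still work. Changing one site has switched specificity cleanly, so the usual reading holds and you need no further constructs.

Go ahead and report direct pairing at that site. For all four combinations, plot fold repression, meaning fluorescence with empty vector divided by fluorescence with sRNA, and show the variation among replicates. Include both reporters' basal activities and a drawing of the duplex with the substitutions marked.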